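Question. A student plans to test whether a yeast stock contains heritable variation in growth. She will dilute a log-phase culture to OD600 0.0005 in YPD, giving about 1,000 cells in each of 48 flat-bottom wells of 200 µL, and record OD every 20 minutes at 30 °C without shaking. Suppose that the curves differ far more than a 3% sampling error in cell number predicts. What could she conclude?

Model answer. Her inference treats a local optical reading as a measure of an entire unmixed population. Wherever widely spaced founders multiply without dispersing, material accumulates in clusters. A detector covering only some of the area then responds to the clusters' locations, a source of variation that counting statistics leave out altogether.

Here the yeast sink and grow into separate microcolonies, and the beam crosses a different arrangement of them in each well. Even genetically identical cells would therefore give visibly different curves. Patchy wells should also read low for their biomass, since light passes between colonies. The size of these errors is poorly known, so she cannot subtract them. Attributing the excess spread to inheritance would overstate the stock's variation, and might send her after variants that do not exist.

She could conclude only that the readings differ. Before spread can say anything about biology, the cells must form a continuous settled lawn, which calls for a starting OD600 near 0.01 in 200 µL. She should pilot several densities around that value, with at least four wells each, examine the bottoms after about a day, and choose the lowest giving uniform coverage and matching curves. Since larger inocula average over variants, she should then grow up individual clones from the stock and compare them in replicate wells, each seeded at that lawn-forming density.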